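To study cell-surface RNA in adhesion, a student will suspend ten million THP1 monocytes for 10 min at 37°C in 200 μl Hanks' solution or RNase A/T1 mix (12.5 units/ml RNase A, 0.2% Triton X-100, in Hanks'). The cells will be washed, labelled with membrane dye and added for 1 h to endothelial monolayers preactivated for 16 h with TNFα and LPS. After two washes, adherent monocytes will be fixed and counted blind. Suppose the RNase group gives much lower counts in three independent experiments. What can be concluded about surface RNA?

The RNase mix contains 0.2% Triton X-100, which the control lacks. This is roughly ten times the detergent's critical micelle concentration, enough to permeabilise or lyse most of the monocytes within 10 minutes at 37°C. RNase will also reach their internal RNA. Washing cannot reverse this damage, and dead cells cannot adhere actively, so counts would fall whether or not surface RNA matters. Blind counting and replication would only reproduce the artefact.

Nothing can therefore be concluded about surface RNA. The student should repeat the experiment with detergent-free RNase, matched buffer and inactivated-enzyme controls, confirm membrane integrity by dye exclusion, and add equal numbers of viable cells to the monolayers.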